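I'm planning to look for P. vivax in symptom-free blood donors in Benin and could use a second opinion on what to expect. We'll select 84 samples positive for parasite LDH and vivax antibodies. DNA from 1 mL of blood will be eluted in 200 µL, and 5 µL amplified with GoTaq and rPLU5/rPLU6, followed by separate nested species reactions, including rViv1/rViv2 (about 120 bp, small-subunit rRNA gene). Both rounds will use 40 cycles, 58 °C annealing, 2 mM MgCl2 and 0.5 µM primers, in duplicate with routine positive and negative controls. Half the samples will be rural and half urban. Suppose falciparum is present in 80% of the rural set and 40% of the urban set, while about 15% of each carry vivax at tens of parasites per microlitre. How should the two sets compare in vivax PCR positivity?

Let's follow a vivax template into the tube. Our 5 µL of eluate represents 25 µL of blood, so at tens of parasites per microlitre it arrives among hundreds of vivax genomes or more. Even with moderate extraction losses, we should rarely miss it by chance.

In round one, it shares primers and polymerase with any falciparum present. Both amplify until the reaction plateaus, so abundant falciparum cuts its run short, which could penalise our rural set. How badly? Suppose we allow 10,000 falciparum per microlitre, high for a symptom-free donor, against ten vivax. With similar efficiencies, vivax makes up about a thousandth of the product, still roughly millions of copies per microlitre. It waits as stable DNA, then moves into a tube with fresh reagents and its own primers, where falciparum no longer competes. We would need many more orders of magnitude of suppression to lose it over another 40 cycles.

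Could something else pass for it there? Human DNA and abundant falciparum product come along too, and 80 cycles give mispriming opportunities. However, human DNA has been diluted, and the vivax primers target sequences that differ in falciparum. Both would have to misprime and yield about 120 bp, so stray bands are likelier than convincing false positives. We can confirm this with a strong falciparum-only control and by sequencing a few products.

We should therefore expect similar vivax positivity, about 15% or six of 42 in each set. The rural positives will more often be mixed infections.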